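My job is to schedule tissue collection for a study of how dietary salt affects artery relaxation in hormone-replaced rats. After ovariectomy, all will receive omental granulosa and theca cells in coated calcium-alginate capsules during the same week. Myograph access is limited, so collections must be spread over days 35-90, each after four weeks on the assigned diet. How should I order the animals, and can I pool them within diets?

Pooling would treat implants of different ages as the same treatment. Yet a material left in the body may change gradually, and the cells within it can stay alive while supplying less of something. Collection date then becomes a hidden dose variable.

My window spans the period when this can happen to estradiol, which may fall from day 40-60 onward in these capsules. Estradiol influences vascular relaxation, so if I collected the high-salt group last, I could blame salt for a hormone deficit. Steady progesterone, low gonadotropins and healthy explants wouldn't exclude that, because all can accompany the fall. Nor can I apply a standard correction, since some labs get sustained output from calcium gels and the difference is unexplained.

I'll balance diets within each collection week and measure estradiol weekly in every remaining rat through day 90, with intact and empty-capsule animals for reference. Before pooling, I'll examine individual slopes after day 40. If they are flat, implant age is less of a concern. If they fall, I'll compare diets within collection blocks and report the measured exposure.

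I'll also stain early and late explants for mineral. A fall in estradiol alone would make me suspect the gel, perhaps calcification, before luteinization. Strontium crosslinking may prevent it, on sparse evidence, so I would pilot that against calcium before scheduling another cohort.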